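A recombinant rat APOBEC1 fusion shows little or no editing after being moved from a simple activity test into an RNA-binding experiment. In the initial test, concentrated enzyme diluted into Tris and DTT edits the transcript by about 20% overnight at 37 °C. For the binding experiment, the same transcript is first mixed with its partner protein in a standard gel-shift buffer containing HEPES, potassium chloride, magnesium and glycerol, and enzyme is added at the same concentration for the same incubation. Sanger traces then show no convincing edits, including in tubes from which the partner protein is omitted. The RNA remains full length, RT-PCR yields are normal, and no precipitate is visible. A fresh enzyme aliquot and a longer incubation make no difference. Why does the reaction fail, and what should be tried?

The gel-shift buffer is most likely inhibiting the enzyme, with KCl the main suspect and magnesium second. Failure without the partner rules out the partner as the sole cause, while intact RNA and normal RT-PCR argue against degradation or a detection problem.

The original test had very little salt. Purified rat APOBEC1 can be inhibited well below physiological salt, possibly because salt weakens its binding to RNA. Around 75 mM NaCl can be enough to push 20% editing below the roughly 5 to 10% that Sanger sequencing detects, and KCl probably acts similarly. Not every construct may be this sensitive, so check yours. Magnesium may add to this by stabilising RNA structure, hiding cytidines that need to be single-stranded. The other possibility is that DTT was lost in the switch, allowing the enzyme to oxidise overnight. HEPES and modest glycerol are unlikely culprits, provided the pH is similar.

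One experiment without the partner should separate these. Run the original Tris and DTT reaction alone, with KCl at the gel-shift concentration, with magnesium, and with both. Alongside, run the gel-shift buffer with and without 1 mM fresh DTT, plus a no-enzyme control. Use the same RNA batch throughout, and skip any annealing step unless the original test included it. If the original condition also fails, check the enzyme and RNA stocks.

Assuming salt is responsible, titrate KCl at 0, 10, 25, 50 and 100 mM, leaving magnesium out unless the partner needs it. Count the salt arriving with both protein stocks, as this can be substantial. Choose the highest concentration that preserves editing, then confirm by gel shift that the partner still binds specifically, since low salt encourages nonspecific binding. Keep EDTA out, because APOBEC1 needs its zinc. Keep the editing step at 37 °C even if binding is done cooler, since room temperature can also suppress editing.

If no single buffer suits both, form the complex in a small volume of binding buffer and dilute it five- to tenfold into Tris and DTT with the enzyme, aiming for about 20 mM total salt and keeping the partner above its dissociation constant. Alternatively, capture the complex on beads and rinse twice into cold low-salt editing buffer before warming. Amplicon sequencing will reveal editing down to about 1% if some salt has to stay.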